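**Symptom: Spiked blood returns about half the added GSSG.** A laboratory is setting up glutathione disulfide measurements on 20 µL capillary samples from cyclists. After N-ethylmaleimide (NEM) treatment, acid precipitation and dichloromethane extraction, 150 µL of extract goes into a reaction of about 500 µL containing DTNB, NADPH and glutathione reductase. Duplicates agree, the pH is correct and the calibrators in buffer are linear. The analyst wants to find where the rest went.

**Likely cause.** The GSSG may all be there. Extracts washed with dichloromethane support only about half the normal reductase rate, apparently because they carry dissolved solvent. Untreated calibrators make that slowdown look like lost analyte.

**Confirmation.** Run equal final amounts of GSSG in buffer, with neutralized acid, with acid and extraction, and with the complete NEM treatment. A sharp drop on adding the extraction points to the solvent.

**Remedy.** Use 1-octanol, whose low water solubility leaves about 95% of the activity intact. Mix 750 µL with 150 µL of supernatant for two minutes, centrifuge at 10,000 × g for 30 seconds and discard the upper phase. Complete three rounds, which lowers NEM more than a hundredfold. Evaporation is unnecessary. Treat calibrators the same way, because the acid also inhibits, and repeat the spike.

**Weaker fixes.** Extracting the calibrators with dichloromethane repairs apparent recovery but leaves sensitivity halved. Chloroform and ethyl acetate cost still more. Evaporating dichloromethane might help, but this is unproven, so check it against a buffer standard first.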